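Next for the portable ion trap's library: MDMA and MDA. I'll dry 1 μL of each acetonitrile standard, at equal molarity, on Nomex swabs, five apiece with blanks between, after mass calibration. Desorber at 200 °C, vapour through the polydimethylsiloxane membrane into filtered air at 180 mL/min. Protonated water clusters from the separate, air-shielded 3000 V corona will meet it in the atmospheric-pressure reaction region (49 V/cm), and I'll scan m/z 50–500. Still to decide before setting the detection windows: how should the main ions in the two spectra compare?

Both amines readily accept a proton from water clusters, so I expect [M+H]+ at m/z 194 for MDMA and 180 for MDA, separated by one CH2. Extensive fragmentation could erase that difference, since losing methylamine from MDMA or ammonia from MDA gives the same m/z 163 ion. However, 49 V/cm at atmospheric pressure is only about 0.2 Td, far too little to heat the ions appreciably, and the vapour stays out of the discharge itself. Some 163 may form during transfer and trapping, more readily from MDA, but the protonated molecules should still distinguish the spectra. I'll centre the windows on 194 and 180, with 163 as a shared supporting ion.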